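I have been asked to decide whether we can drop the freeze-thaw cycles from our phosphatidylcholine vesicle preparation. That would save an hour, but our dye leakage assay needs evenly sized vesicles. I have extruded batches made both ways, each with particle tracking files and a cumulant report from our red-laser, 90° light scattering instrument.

My decision hinges on width. I am tempted to convert the tracking distributions to thin-shell intensity weights, but that could show a relative variance below 0.1 while the polydispersity index sits near 0.2, without reconciling the means. I might wrongly approve the shortcut.

Instead I will take number fractions pᵢ at diameters dᵢ from iterative maximum likelihood, then check m = Σpᵢdᵢ against the cumulant diameter and Σpᵢ(dᵢ − m)²/m² against the index. Their agreement is only empirical, so I will drop the cycles only if both widths support it across replicates.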